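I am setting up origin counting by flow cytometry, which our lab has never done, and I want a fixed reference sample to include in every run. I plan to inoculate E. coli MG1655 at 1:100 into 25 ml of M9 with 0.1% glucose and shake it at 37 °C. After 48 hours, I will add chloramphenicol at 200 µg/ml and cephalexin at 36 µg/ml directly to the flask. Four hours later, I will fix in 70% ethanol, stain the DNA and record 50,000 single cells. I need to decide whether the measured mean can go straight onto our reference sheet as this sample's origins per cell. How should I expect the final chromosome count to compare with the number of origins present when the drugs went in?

The usual logic is that chloramphenicol blocks new initiation, cephalexin blocks division, and existing forks finish, so each origin present at drug addition becomes one chromosome. I need to see whether that holds in this flask.

With only 0.1% glucose and a 1:100 inoculum, the culture should exhaust its carbon well within the first day. At 48 hours it will have been starved for a long time. My first worry is therefore that forks could lack the energy and nucleotides to finish, leaving fewer complete chromosomes than origins.

But would there be any forks left? As glucose runs out, initiation stops, and rounds already under way generally finish during entry into stationary phase. Growth in minimal glucose involves little overlap between rounds, and there has been more than a day for completion. I expect most cells to hold complete chromosomes already, each with one origin, although a minority with stalled forks is possible.

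Could initiation escape the chloramphenicol? That is unlikely in starved cells, and adding drugs directly supplies no fresh medium. Even ethanol from a chloramphenicol stock is not a useful growth substrate for MG1655. Could division slip past the cephalexin and lower the count? These cells have essentially stopped dividing, so there is little for it to prevent, and lysis by cephalexin also requires growth.

The drugs should therefore change almost nothing. The value will describe a stationary population rather than exponential growth in M9, but that is fine for a fixed reference.

I expect the final chromosome count to equal, very nearly, the origins present when the drugs went in, probably with peaks at one and two chromosomes, and I am fairly confident of that. I would keep the plan and record the mean as this sample's origins per cell. Because the cytometer reports fluorescence, my one precaution is to confirm discrete peaks and establish that the lowest represents one chromosome before converting to a mean.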